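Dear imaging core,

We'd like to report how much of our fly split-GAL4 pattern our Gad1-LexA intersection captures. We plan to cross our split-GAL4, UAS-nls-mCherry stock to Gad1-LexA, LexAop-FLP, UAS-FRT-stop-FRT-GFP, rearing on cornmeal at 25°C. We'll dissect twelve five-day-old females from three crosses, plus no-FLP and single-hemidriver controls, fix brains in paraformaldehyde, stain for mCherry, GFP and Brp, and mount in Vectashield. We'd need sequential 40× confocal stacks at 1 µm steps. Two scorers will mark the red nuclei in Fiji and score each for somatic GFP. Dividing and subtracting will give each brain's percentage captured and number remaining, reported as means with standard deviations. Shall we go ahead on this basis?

The proposed percentage is meaningful if the red nuclei represent the whole split-GAL4 pattern and GFP marks the captured cells within it. Here mCherry depends only on split-GAL4, while GFP requires both split-GAL4 and removal of the stop cassette by LexA-driven FLP. Captured cells stay red, so numerator and denominator come from the same brain, and subtraction gives a true count of red cells without detectable GFP.

Excision is permanent and can be incomplete. A cell that expressed Gad1-LexA briefly during development may be green, while a GABAergic cell that escaped recombination may not be. This would matter if the percentage were offered as the fraction of adult neurons that are GABAergic. The stated aim, however, is to report what this intersection captures, and both effects are part of that quantity. Fixed age and rearing temperature define the conditions, and the standard deviation will reflect variable recombination between flies.

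False labelling could come from stop cassette read-through or from one hemidriver acting alone, but the no-FLP and single-hemidriver controls test those routes. Two UAS reporters might compete for the driver, though this is unlikely to erase either signal after antibody staining.

Matching a nuclear label to a somatic one could be difficult in crowded clusters. Fly neuronal cell bodies are roughly 3 to 6 µm across or larger, so 1 µm steps at 40× should sample each several times and show whether GFP belongs to it or a neighbour. Sequential acquisition limits bleed-through, and marking red nuclei first prevents bright GFP cells from determining which cells are counted.

The remaining risk of a misleading figure appears low, and it is fairly certain that this design measures the capture it sets out to report. Go ahead as planned.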